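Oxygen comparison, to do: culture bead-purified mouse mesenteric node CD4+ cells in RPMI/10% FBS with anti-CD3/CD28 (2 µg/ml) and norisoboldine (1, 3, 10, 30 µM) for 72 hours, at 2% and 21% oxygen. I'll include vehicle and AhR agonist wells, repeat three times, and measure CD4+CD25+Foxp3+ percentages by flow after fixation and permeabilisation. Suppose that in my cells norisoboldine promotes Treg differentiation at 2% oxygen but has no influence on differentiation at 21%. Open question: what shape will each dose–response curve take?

Let's follow the cells. Bead purification gives us mostly conventional CD4+ cells plus some existing Tregs, so both curves start above zero. Stimulation raises CD25 widely, leaving Foxp3 to do most of the discriminating. Oxygen itself can shift that baseline, so we compare each curve with its own vehicle.

Over 72 hours, cells can convert, divide or die. Could norisoboldine raise the percentage at 21% just by removing conventional cells? Moving from an illustrative 10% to 15% would require selectively losing over a third of them. Nothing here suggests that, and any toxicity would most likely appear at 30 µM, where viable counts would reveal it.

We then wash, fix and permeabilise. Free compound largely washes away, so its fluorescence is unlikely to create Foxp3-positive events. Dead cells can stain nonspecifically, so we exclude them with a fixable viability dye before calculating the fraction.

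We should therefore expect a rising curve at 2% oxygen, probably with little change at 1 µM and the clearest increase at 10–30 µM, although these four doses may not reach a plateau. At 21%, we expect an approximately flat line at that condition's vehicle level.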